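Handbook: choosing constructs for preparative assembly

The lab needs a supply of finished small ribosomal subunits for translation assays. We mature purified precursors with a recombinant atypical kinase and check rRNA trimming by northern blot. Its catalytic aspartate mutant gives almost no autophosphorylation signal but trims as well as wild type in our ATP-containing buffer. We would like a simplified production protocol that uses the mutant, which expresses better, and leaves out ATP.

Both changes assume that the ATP cycle contributes nothing, and the trimming result does not establish that. A mutant can split one ATP, allow one subunit to mature and then stay attached with the products inside. In that case, omitting ATP could stop production, while including it could yield subunits blocked by the kinase. Qualify the protocol first.

1. Review the evidence for inactivity. Autophosphorylation gels can miss one turnover, and a free-phosphate assay would also miss products that never leave.

2. Prepare untrimmed precursors, for example by depleting RPS26, and test adding RPS26 back because ATP alone stimulates them only partly. Avoid using the mutant as bait, since its particles may already be mature.

3. Incubate each kinase with precursors for one hour in buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP. Calculate mature/(mature + precursor) and compare with buffer and starting material. If the bands overlap, shorten the RNA by oligonucleotide-directed RNase H digestion and use a denaturing gel.

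4. Judge the need for hydrolysis from AMP-PNP. Stimulation suggests that binding suffices, which still means supplying nucleotide. Failure is inconclusive because the analogue may fit poorly.

5. Find out what the mutant holds. Give the complex alpha-labelled ATP under single-turnover conditions, denature it and separate ADP from ATP by thin-layer chromatography. Denaturation lets you count trapped ADP. Subtract a particles-only control.

6. Pellet the subunits and blot for kinase, normalising to a core ribosomal protein. Excess mutant on mature subunits points to defective release. This check matters most for production, because correctly trimmed RNA does not guarantee a usable subunit.

Omit ATP only if trimming proceeds adequately without it, and adopt the mutant only if it leaves the product. Until then, make batches with wild type and ATP.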